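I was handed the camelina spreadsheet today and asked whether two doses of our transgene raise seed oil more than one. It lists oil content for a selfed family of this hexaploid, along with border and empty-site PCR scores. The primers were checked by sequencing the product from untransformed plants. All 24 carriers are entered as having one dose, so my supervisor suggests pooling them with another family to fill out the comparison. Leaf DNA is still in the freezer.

I can't fit dosage to these labels yet, because about eight carriers should have two doses. With both target copies interrupted, the empty-site primers could be amplifying a same-sized homeolog that loses the competition in untransformed DNA. My one-dose group would then contain both classes. I'll sequence that band from the carriers and inspect bases that distinguish the subgenomes. Homeolog reads mean probable homozygotes, which I'll confirm with more selective primers before relabeling. If everything reads as target, I'll suspect an abnormal insertion and request another line.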